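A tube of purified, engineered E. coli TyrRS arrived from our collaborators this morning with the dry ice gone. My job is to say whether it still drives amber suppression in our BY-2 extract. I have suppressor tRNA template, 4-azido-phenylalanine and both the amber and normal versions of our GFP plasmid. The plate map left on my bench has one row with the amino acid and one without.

Would a ruined enzyme fail this test? Possibly not, since BY-2 seems able to charge this tRNA with the azide unaided. That is thinly documented, so I need our own baseline. I'm adding a row that omits just the TyrRS (H), plus normal GFP (R) and template-free blanks. With the complete row as C, I'll calculate (C − H)/R from blank-corrected readings. The tube passes only if C reliably tops H. Should both approach R, I'll reduce the azide and retest across enzyme doses, starting at zero.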